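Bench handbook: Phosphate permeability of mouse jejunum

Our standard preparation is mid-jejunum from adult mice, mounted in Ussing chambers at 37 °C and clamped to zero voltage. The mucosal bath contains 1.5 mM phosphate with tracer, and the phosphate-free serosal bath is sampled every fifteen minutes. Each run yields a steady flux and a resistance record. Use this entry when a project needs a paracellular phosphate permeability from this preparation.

Serosal counts accumulate through both junctional diffusion and transport across cells. NaPi-IIb is sparse here and has a Km near 50 µM, but a saturated carrier keeps working at full speed and may supply much of the flux at 1.5 mM.

1. Always pair the absorptive run, Jab, with a reverse run, Jba. Give adjacent tissue the same labeled phosphate concentration, C, serosally and none mucosally. This is the essential control because passive fluxes match at zero voltage. Clamping and linear accumulation are both compatible with active transport.

2. Calculate P ≈ Jba/C, and take any excess, Jab − Jba, as active flux. Using Jab/C inflates P by Jab/Jba, more than twofold when carriers dominate. Label unpaired results "apparent total permeability."

3. Use about 0.1 mM to study carriers and about 70 mM to study diffusion, since only diffusion keeps growing with concentration. Ringer at pH 6 limits calcium phosphate precipitation.

4. Check that choice with Jab = Vmax·C/(Km + C) + P·C, taking Vmax from step 2. The routes are equal near Vmax/P, so an active share below 10% needs about nine times that concentration. Confirm there that the confidence interval on Jab/Jba is tight around one.

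5. Obtain an independent estimate from dilution potentials. Perfuse low-NaCl and then high-phosphate solution on each side in turn. Correct for liquid junction potentials, derive permeability ratios with the Goldman–Hodgkin–Katz equation, and convert them to absolute values using resistance. Verify that ileal flux exceeds jejunal flux at 0.1 mM to show that the assay detects active transport.

The supporting evidence is thin, so recheck symmetry whenever segment, species or pH changes. Secretion and edge damage inflate Jba, and naming the carrier requires inhibition or knockout. Because 70 mM exceeds luminal levels and can create osmotic and electrical gradients, it cannot give the passive share in vivo.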